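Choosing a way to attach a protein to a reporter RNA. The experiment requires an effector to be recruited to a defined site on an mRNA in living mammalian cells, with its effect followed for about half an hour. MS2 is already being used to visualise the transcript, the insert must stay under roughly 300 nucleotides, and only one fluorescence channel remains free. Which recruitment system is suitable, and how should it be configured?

Use PP7, which is orthogonal to MS2, and make recruitment inducible so that your half hour has a defined start.

1. Insert six PP7 loops with varied 20-nucleotide spacers (about 270 nucleotides) at the chosen site, ideally in the 3' UTR, where ribosomes won't displace the protein. In cells, each coat protein may stay only seconds, so sustained recruitment relies on overlapping visits to several loops.
2. Express tandem PP7 coat protein fused to FKBP at low levels, plus an FRB-effector-HaloTag fusion labelled for your free channel.
3. Record a baseline, then add about 100 nM rapamycin. For translation studies, use the rapalog AP21967 with FRB T2098L to largely spare mTOR.
4. Include no-loop and inactive-effector controls.

Fuse the effector directly to the coat protein if steady-state effects suffice. If space gets tighter, use lambda N with five boxB hairpins, although it binds more weakly.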